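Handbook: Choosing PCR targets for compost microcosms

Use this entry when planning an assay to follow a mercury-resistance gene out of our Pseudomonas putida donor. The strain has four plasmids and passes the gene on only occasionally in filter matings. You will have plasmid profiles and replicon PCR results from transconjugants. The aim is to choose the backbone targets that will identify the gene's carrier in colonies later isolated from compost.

An assay based on one recipient may miss carriers that predominate in another. Such differences are known from plate matings of one Salmonella donor. Labs' results vary, so check this Pseudomonas before ordering primers.

1. Grow independent donor cultures and share each among several harmless recipients, aiming for four matings per recipient. Sharing lets you separate strain effects from culture effects.

2. Profile colonies from all the matings, noting both origins. Colonies from a single plate could be siblings.

3. Transform representative products into a plasmid-free host and compare their digests with the donor plasmids'. This shows which backbone really holds the gene.

4. Sort the carriers by culture and by recipient. If they sort by culture, run more independent matings before choosing targets. If they sort by recipient, list each strain's carriers separately.

5. State which strains the assay rests on, even if all agree, because an untested compost organism could yield something else.

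Include a target for every confirmed carrier, however scarce, since plate proportions are not compost rates.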